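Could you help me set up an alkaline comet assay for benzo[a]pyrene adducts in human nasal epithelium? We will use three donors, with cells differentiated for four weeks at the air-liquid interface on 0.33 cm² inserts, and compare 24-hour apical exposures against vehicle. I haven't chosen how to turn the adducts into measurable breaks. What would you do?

The usual way is to stall excision repair with hydroxyurea and cytarabine, which means putting active drugs into your controls as well. A control procedure that inflicts the injury being studied makes the real treatment look mild. Eye researchers meet this when a sham thread, laid snugly around a rat's eye, probably tightens and produces the very pressure rise it was meant to omit.

For you, breaks from the inhibitors alone could obscure those from adduct repair and give a false negative.

In differentiated bronchial cultures, the standard 1 mM hydroxyurea with 10 µM cytarabine raises control damage, although monolayers tolerate it. The reason is unknown, so I can only suspect the same of nasal tissue. Centre a pilot on 0.25 mM and 2.5 µM in the basal medium, and also try zero, half, double and four times that. Test each with vehicle and 25 µL of 30 µM benzo[a]pyrene, about 0.57 µg/cm², which is detectable in bronchial cultures. Keep a non-cytotoxic pair that separates the two, with controls near 20% tail DNA.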